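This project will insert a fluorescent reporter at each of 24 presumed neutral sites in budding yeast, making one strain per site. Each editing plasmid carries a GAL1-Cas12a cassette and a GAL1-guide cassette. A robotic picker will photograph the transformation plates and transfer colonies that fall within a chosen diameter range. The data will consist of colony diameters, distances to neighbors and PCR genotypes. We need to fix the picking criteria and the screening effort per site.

The picker will be set to collect small, isolated colonies, and any default preference for large ones will be disabled. Our plasmids contain the GAL1 promoter twice, and recombination between the copies tends to give large, poorly edited colonies. The likely cause is loss of editing components with retention of the marker. Intact plasmids slow their hosts through nuclease production and break repair, so this criterion applies even at neutral sites.

1. We will verify the promoter count on every map. Any construct moved to a backbone with a single GAL1 promoter will be picked without a size preference, since size differences there have no demonstrated predictive value.

2. Transformations will be plated at low density on selective galactose medium and held at 30°C until small colonies are transferable, normally on day four or five. Crowded colonies will be excluded. Diameters will be saved before restreaking.

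3. At a pilot site, we will collect twelve small colonies and six large ones, and report editing separately for each class. The size rule has a narrow evidence base, so its strength must be measured for this backbone.

4. Genotyping primers will lie outside both homology arms. Only unambiguous PCR positives will be sequenced, and diameter will never count as evidence of insertion.

5. The edited fraction p among small pilot colonies will set the picks per site as n = ln(0.05)/ln(1 − p), rounded up, for a 95% chance of at least one positive. A value of 0.25 would require eleven. We will estimate p afresh at sites that yield none.

6. Large colonies on controls lacking donor will not alone disqualify a guide, because they may carry recombined plasmids.

7. Confirmed strains will be cured of plasmid and compared with the parent. Those that remain slow will be investigated for petite mutations or a harmful insertion.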